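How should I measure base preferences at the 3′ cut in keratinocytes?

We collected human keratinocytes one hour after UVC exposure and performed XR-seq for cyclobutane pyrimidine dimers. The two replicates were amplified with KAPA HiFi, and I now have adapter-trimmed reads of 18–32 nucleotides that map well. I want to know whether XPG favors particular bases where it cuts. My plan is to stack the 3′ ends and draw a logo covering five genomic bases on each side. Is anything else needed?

Best answer: An XR-seq read normally comes from an excised fragment that received both adapters. Some fragments miss the 3′ adapter, yet KAPA HiFi can amplify them if the primer anneals to insert bases resembling the adapter's start. Your trimmer then deletes those bases as adapter. The read maps perfectly but ends roughly three or more nucleotides too near the dimer, and your logo would display the deleted bases as an XPG preference.

Do the following before drawing it.

1. Align with mismatches allowed. Score each length as its read count times its peak positional dipyrimidine frequency, and set limits where the score falls sharply, probably near 22 and 30. This alone will not solve the problem, because truncated and genuine lengths overlap.
2. Fetch the three reference bases just beyond each 3′ end, respecting strand.
3. At each length, divide the fraction matching your adapter's first three bases by the product of those bases' background frequencies. This is the deciding check. Enrichment that is strongest in short reads, around 20–24 nucleotides, points to mispriming. Without enrichment, skip the filter.
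4. If it is there, discard matching reads at every length. Do not add the bases back, since the true end may lie farther out.
5. Inspect two-base matches, but generally keep them, as removal costs many good reads for little gain. Distrust any adapter-like motif that remains.
6. Exclude matching sites from the logo's background too. About 1–2% of real cuts match by chance, and losing them would otherwise look like avoidance.

To verify the cleanup, take reads whose only mismatch is cytosine to thymine, which marks deamination at the dimer, and plot its position by read length. Most should sit 4–10 nucleotides from the 3′ end, and any excess at 1–3 in short reads should shrink. You cannot prove that an individual read was misprimed, so judge the overall pattern, and scrutinize any strong motif that survives.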